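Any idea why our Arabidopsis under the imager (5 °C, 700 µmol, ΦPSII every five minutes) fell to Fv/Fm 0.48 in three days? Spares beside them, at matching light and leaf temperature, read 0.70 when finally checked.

The likeliest cause is the measurement itself. Every ΦPSII reading fires a saturating flash, up to 864 in three days. They add little total light but can substantially inhibit chilled Arabidopsis, probably because at 5 °C PSII repair is too slow to keep up with much extra damage. I would check these in order:

1. The flashes may be adding photoinhibition. Cut back to hourly readings at most and none overnight except predawn Fv/Fm, using the shortest, weakest pulse that still saturates.
2. The readings may not be comparable. Flashes or stray light during dark adaptation lower Fv/Fm, while spares that warmed up before reading could have recovered. Measure both sets on the same instrument after 30 minutes of uninterrupted darkness at the same temperature.
3. The program may be adding other light, such as actinic steps or illumination overnight. Check the log and remove any you find. Keep any daytime dark relaxation steps near two minutes, since longer ones can also cause stress.

Do the matched reading first. If the gap remains, run three days with about six plants each flashed every five minutes, hourly, or only at the end, shielding them from each other's flashes. Damage that tracks flash number confirms the cause. The safe interval is uncertain, so lengthen it if the hourly plants also fall behind. If even sparse flashing matters, use a fresh set of plants for each time point.

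Meanwhile, treat 0.70 as the better estimate of what cold and light alone did, and the logged ΦPSII decline as suspect.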